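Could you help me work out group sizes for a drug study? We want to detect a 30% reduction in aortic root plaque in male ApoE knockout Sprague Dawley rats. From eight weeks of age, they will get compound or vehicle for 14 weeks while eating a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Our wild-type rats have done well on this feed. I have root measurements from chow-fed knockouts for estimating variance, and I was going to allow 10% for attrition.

Change the diet before calculating anything. This formula can kill every knockout within two weeks, so no attrition allowance will cover it. Wild-type rats tolerate it for months, but knockouts clear lipoproteins poorly and can die suddenly, apparently from pulmonary edema. Body weight and liver tests may give no warning.

1. Look at your chow data first. Knockouts develop mild root lesions by about six months of age. If a 30% reduction would be measurable, use chow.

2. If you need more plaque, consider a Paigen diet with 15% fat or a cholate-free Western diet. No safe fat level is established, and gradual introduction may not protect them.

3. Pilot the candidate in a few knockouts for at least four weeks, leaving the others on chow. Check breathing and activity at least twice daily from day one. Measure lipids at baseline, around day five and weekly. Withdraw the diet if lipids keep rising steeply, and euthanize any rat with labored breathing.

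4. Necropsy casualties promptly, examining lungs, right ventricle, aorta and kidneys. Use Oil Red O on frozen sections, since paraffin processing removes fat. Reject the diet if you find edema or emboli.

5. In the main study, keep chow groups for each genotype. Cut ten sections about 180 µm apart through the aortic valve, and average 100 × stained plaque area / root area for each rat. Confirm that the diet adds disease over chow-fed knockouts.

6. Calculate group size for the diet you actually choose. For 80% power at a two-sided 5% level, you need roughly 16 × (SD / difference)² rats per group, where the difference is 0.30 times the expected vehicle mean. Then add attrition.

The mortality evidence is narrow and other laboratories' results are mixed, so let the pilot check your own line. Keep monitoring afterward, because later deaths remain possible.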